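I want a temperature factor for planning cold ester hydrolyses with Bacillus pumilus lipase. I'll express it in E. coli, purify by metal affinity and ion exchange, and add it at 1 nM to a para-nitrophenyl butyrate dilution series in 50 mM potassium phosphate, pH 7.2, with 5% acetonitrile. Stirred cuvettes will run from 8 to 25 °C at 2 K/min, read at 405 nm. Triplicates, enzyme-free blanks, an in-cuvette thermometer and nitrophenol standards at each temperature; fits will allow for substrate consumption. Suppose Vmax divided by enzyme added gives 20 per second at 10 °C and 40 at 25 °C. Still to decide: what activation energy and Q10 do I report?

I have a doubling over 15 degrees, so Q10 is 2 raised to the power 10/15, or 1.59. For the activation energy, I take R ln 2 and divide by the difference between 1/283.15 and 1/298.15, which gives about 32 kJ/mol. Any constant fraction of inactive enzyme cancels in that ratio.

What would not cancel is enzyme unfolding or aggregating as the cuvette warms, making the 25 °C value too low. If the true Q10 were 2, the rate should reach about 57 per second, so I would need to lose roughly 30% of the enzyme in the 7.5 minutes between those temperatures. That seems unlikely. This lipase comes from a mesophile, 25 °C is below where I would expect it to unfold, 5% acetonitrile is mild, and a 1 nM concentration disfavours aggregation. Nothing given points to such rapid loss.

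I also wonder about the colour, since nitrophenol is only partly ionised at pH 7.2 and that fraction changes with temperature. The standards at each temperature correct this when absorbances are converted to concentrations before fitting. The blanks and thermometer likewise cover spontaneous hydrolysis and thermal lag. Averaging about 30 nM per second for 8.5 minutes, the reaction makes at most roughly 15 µM product, which cannot shift 50 mM buffer appreciably, and the fits already allow for substrate consumption.

I would report an apparent activation energy of about 32 kJ/mol and a Q10 of about 1.6, for kcat on para-nitrophenyl butyrate between 10 and 25 °C in this buffer. For planning, that means allowing about 1.6 times the time or enzyme for a 10 °C drop within this range. The factor applies at saturating substrate, while dilute substrate calls for the temperature dependence of kcat/Km, and other esters may differ.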